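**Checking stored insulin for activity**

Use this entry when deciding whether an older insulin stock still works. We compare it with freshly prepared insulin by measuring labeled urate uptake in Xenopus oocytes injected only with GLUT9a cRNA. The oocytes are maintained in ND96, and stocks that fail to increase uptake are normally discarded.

A quick test in ND96 could condemn good insulin, because 2 mM K⁺ can mask severalfold stimulation through the oocyte's native receptor.

1. Substitute equimolar NaCl for the KCl to remove potassium while preserving tonicity.
2. Rinse into this medium and use it throughout treatment and uptake, so the response can emerge.
3. Include fresh insulin, vehicle and water-injected controls to establish responsiveness, baseline and background.
4. Subtract background, then record both stimulated divided by basal and stimulated minus basal uptake. Potassium removal can move the baseline, making ratios alone misleading.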